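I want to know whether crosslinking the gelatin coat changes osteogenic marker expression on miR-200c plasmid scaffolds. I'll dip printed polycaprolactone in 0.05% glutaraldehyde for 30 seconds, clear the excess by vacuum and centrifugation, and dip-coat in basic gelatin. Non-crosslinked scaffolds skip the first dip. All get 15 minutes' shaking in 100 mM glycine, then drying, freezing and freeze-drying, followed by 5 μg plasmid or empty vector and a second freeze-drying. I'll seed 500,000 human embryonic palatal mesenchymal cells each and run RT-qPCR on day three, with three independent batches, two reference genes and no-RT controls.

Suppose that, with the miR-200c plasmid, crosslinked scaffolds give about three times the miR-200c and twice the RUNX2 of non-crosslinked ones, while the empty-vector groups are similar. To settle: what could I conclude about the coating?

You could conclude that crosslinking the coat makes the plasmid scaffold more effective, giving more miR-200c and higher expression of the early osteogenic marker RUNX2 on day three, provided the differences hold across the three batches. The similar empty-vector groups indicate that crosslinking alone does little to either readout.

Leftover glutaraldehyde could in principle harm the cells and skew the comparison, but very little should remain. The 0.05% dip is only about 5 mM, most of the liquid is removed, gelatin amines consume much of the rest, and 100 mM glycine provides a large excess of quencher. The reference genes correct for differences in cell number, and any stress strong enough to double RUNX2 should also appear on the crosslinked empty-vector scaffolds. Toxicity is therefore a poor explanation for this pattern.

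The likely reason for the gain is that uncrosslinked gelatin dissolves quickly at 37 °C, whereas the crosslinked coat stays in place and holds plasmid near the attached cells, so more is taken up and expressed.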